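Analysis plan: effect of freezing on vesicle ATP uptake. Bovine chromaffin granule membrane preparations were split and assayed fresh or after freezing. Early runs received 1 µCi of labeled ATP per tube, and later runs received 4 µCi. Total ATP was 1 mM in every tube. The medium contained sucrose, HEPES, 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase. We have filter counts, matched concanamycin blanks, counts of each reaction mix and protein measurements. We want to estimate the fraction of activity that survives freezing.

Chloride needs retuning when the ATP concentration changes, because its optimum rises with ATP, and overshooting that optimum suppresses uptake even though most membrane potential remains. Here only the radioactivity changed. Total ATP stayed at 1 mM, for which 5 mM chloride is suitable, and no inhibitory sulfate, phosphate or phosphoenolpyruvate was added. The ordinary paired analysis therefore applies to all runs.

1. We will average technical replicates and subtract the corresponding concanamycin blank to obtain pump-dependent counts.

2. We will divide by that run's specific activity, in counts per minute per nanomole of total ATP, which accounts for the different amounts of label. Dividing by protein and incubation time will give uptake per milligram per minute.

3. For each preparation, we will calculate retained activity = frozen uptake / fresh uptake.

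4. We will average the log ratios, calculate a 95% t interval with preparations as the independent units, and transform back.

The result will be reported as the fraction of activity retained under these assay conditions.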